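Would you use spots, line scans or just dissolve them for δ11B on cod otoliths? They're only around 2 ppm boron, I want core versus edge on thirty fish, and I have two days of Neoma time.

I'd use short line scans, which sustain the weak signal while staying within one growth zone. Try a 150 μm beam, 5 J/cm², 20 Hz and 300 μm tracks at 3 to 5 μm/s, with 10¹³ ohm amplifiers if available. Duplicates make 120 analyses, which fits two days with standards.

Pre-ablate and run standards identically, including beam size. On a Neoma MS/MS with a nanosecond laser, a wider beam on carbonate than on the bracketing glass can bias δ11B high. Include a low-boron carbonate to catch baseline bias and check accuracy at 150 μm. Try three fish first, since errors may be 1‰ or worse.

- Choose spots if the core is too small for a track, accepting poorer precision.
- Choose solution if the expected difference is below about 1‰. You'd need around 5 mg per zone for 10 ng of boron, which blurs the core, and the chemistry must be finished beforehand.

Polish, photograph and map the sections before your instrument time starts.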